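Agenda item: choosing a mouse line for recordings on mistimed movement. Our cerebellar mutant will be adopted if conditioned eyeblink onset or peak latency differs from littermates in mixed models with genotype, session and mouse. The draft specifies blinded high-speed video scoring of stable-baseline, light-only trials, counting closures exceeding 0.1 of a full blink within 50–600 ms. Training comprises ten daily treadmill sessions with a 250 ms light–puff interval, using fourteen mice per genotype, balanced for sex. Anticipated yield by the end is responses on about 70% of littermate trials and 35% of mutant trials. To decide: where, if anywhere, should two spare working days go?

Light-only trials keep the puff reflex out of the traces, stable baselines exclude partly closed eyes, and blinding limits scorer bias. Fourteen mice per genotype, with mouse represented in the model, is a reasonable design, and a lower response rate alone would mainly cost precision.

What matters more is whether the 70% and the 35% consist of the same kind of movement. A closure exceeding 0.1 between 50 and 600 ms could be a cerebellar conditioned response, timed to peak near the expected puff at 250 ms. It could also be a spontaneous blink, or one of the small, early closures that mice can produce through pathways outside the cerebellum. Using light reduces startle, and the 50 ms limit removes the fastest events, but neither reliably excludes early fear-related squinting.

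Suppose, for illustration, that such events supply the scored response on 10% of trials in both groups. They would make up one seventh of littermate responses and two sevenths of mutant responses. If they began at 70 ms and true conditioned responses at 150 ms, mean onset would be about 11 ms earlier in mutants, with no change in the timing of either movement. The mixed model could therefore select a line that learns poorly but times its learned movements normally. Adding animals would only make that misleading difference easier to detect.

The planned video contains the information needed to address this, so no extra training is required. The two days should go to building a waveform classification, fixed before unblinding, that separates early closures and brief spontaneous blinks from the later, gradually rising response, including trials containing both components. It should rely on shape and on comparison with the earliest training trials, since simply narrowing the window could discard real mistiming. Adopt the line if the latency difference persists among conditioned responses of comparable amplitude. If it disappears, the evidence supports weaker conditioning, and the line should not be chosen for timing recordings on that basis.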